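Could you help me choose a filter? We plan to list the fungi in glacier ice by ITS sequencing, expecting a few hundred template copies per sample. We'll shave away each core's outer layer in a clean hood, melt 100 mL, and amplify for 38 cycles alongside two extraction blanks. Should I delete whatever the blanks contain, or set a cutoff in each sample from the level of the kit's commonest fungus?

Drilling debris is the usual worry with ice, but shaving the cores addresses that. I'd look at the assumption that two small portions of a liquid can reveal everything in it. When something is so scarce that a portion holds one piece or none, each portion gets a different assortment. Your blanks and samples are separate portions of the reagents, and with so little ice DNA, one stray molecule can yield plenty of reads. Deleting the blanks' fungi would probably leave other kit fungi on your glacier list.

In bacterial 16S work, minor contaminants occur at about one copy per PCR or fewer, so absence from a blank doesn't make a taxon real. I suspect the same for ITS, and would take your second option after a check. Split a blank into five before PCR, and see whether one fungus dominates throughout. If so, accept taxa that exceed it within each sample, omit those below about 20% of it, and call those between likely only if no blank contains them. That 20% comes from bacteria, so move it to where sporadic fungi start multiplying steeply in your split blank. If no fungus consistently dominates, run replicate PCRs of every ice extract, and keep only recurring taxa that the controls don't explain.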